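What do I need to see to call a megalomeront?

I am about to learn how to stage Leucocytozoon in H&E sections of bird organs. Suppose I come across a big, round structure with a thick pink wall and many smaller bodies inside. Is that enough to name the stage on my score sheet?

Best answer: Look for the central body, the enlarged host nucleus. Without it, that wall could be a blood vessel enclosing apparent meronts. This mimic is known from just a few tawny owls with lineage lSTAL5. Stain an adjacent section for smooth muscle actin, look for a lining, erythrocytes or branches, and search further levels. A central body within one enlarged cell means megalomeront. If none appears, and actin in or around the wall agrees with vascular features, write "intravascular cluster consistent with meronts." Otherwise, leave the stage open.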